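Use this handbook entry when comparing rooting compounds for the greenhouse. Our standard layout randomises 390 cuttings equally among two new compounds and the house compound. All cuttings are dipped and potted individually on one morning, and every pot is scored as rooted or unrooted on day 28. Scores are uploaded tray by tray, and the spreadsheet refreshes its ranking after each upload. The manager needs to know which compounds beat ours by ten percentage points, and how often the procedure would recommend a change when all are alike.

1. Check whether early scores determine how much data each group gets. When groups are dropped by expected loss, false positives can rise even at a fixed total, probably because a misleading early estimate stays in the final comparison. Such designs need a larger first stage before any stopping threshold is tuned. In this layout, every cutting is treated before any result exists, and all are scored. The changing ranking affects nothing, so use the usual single-stage procedure below.

2. Record the assumptions before potting. State the usual rooting rate, the margin of 0.10, a realistic improvement larger than that margin, and the targets, such as 5% familywise error and 80% power. Fixing these now keeps the results from influencing the standard of proof.

3. Define the decision. Give each compound a Beta(1 + rooted, 1 + unrooted) posterior and take many joint draws. In each draw, list the new compounds exceeding the house compound by 0.10. Choose the list that occurs most often, even if it is empty, because it is the one most likely to be correct.

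4. Simulate 5,000 experiments with 130 cuttings per group, all at the usual rate. Count those recommending at least one compound, since either false recommendation would cause a needless change.

5. Repeat with the improved rate and count correct recommendations. This shows whether the experiment can find a useful compound. If either target is missed, revise the number of cuttings or the margin.

6. Confirm the final settings on fresh simulations, because settings picked from several attempts may have passed by luck. The standard error near 5% is about 0.3 percentage points.

7. Run the experiment and apply the decision once to the complete scores. Report the counts, the selected compounds and the simulated error rates. The uploads need no correction, because no action depended on them.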